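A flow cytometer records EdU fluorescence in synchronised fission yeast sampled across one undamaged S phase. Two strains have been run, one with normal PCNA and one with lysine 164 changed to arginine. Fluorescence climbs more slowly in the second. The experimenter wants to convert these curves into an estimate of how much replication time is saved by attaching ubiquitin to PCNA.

Fluorescence accumulates with DNA synthesis, so every cause of slower synthesis feeds into the same curve. Time progression from S-phase entry, and suppose for illustration that delays relative to wild type add.

Let U represent lost PCNA ubiquitylation, S lost SUMOylation, A the substitution's own effect, and R other consequences of deleting the ubiquitin ligase Rad18. Then:

Delay(K164R) = U + S + A

Delay(rad18Δ) = U + R

Delay(double mutant) = U + S + A + R

The first equation alone cannot give U, so run all three mutants. If the double matches K164R, R is negligible and rad18Δ estimates U. Add the SUMO ligase deletion pli1Δ to probe S.

Expect nearly normal bulk progression in rad18Δ, making U small. K164R also lowers bound Polε, which neither ligase deletion detectably does. Thus A probably dominates, although redundant modifications remain possible. The existing curves show only an impaired allele.

Total fluorescence can conceal the real rad18Δ defects: lagging late regions, reduced loaded PCNA and extra single-stranded gaps. Results differ among laboratories, so measure these terms in your own strains.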